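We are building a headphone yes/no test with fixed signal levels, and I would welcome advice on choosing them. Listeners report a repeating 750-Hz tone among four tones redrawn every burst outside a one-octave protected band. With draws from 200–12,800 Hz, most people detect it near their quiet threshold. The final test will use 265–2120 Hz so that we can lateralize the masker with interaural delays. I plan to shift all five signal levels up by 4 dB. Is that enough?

Probably not, and many listeners could score near chance at every level. Your 4 dB matches the density change, 10 log10(5/2), but omits the loss of segregation. Once sparse random tones occupy only three octaves around the signal, they can mask as strongly as tones inside the protected band.

First, measure quiet thresholds and a reference threshold with four tones within a third of an octave of 750 Hz, at your usual level and timing. Center the levels for the zero-delay condition on that reference. Until you have it, budget for a rise of about 20 dB, within safe limits. Expect your best listeners to lose the most.

That figure is tentative, especially over headphones. Before freezing the levels, pilot both ranges interleaved in the same people, including a condition matched in tones per octave.

For the delayed masker, spread levels from near quiet to above the reference. Calculate release as zero-delay minus delayed threshold within each range. It may grow greatly, since your broad masker left little masking to remove, although strong masking does not guarantee release.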